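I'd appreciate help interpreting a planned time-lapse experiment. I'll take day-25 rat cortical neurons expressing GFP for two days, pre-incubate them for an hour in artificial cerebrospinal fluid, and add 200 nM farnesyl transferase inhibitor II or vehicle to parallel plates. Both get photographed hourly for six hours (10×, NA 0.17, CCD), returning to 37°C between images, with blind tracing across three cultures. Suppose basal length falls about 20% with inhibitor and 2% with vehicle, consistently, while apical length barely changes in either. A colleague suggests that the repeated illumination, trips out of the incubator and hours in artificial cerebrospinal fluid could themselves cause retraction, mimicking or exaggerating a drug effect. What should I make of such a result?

If this experiment gave a wrong answer despite a stable vehicle group, the cause would have to act preferentially on drug-treated plates. Illumination, cooling, pH drift and hours in artificial cerebrospinal fluid can all cause retraction, but both groups experience them. Their combined net effect is measured by the vehicle plates at about 2%, a tenth of the loss with inhibitor.

What that control cannot see is an interaction, in which the inhibitor makes neurons vulnerable to otherwise harmless handling. This would have to supply most of the loss to overturn the reading. Seven exposures through a low-aperture objective are a mild light dose, and neither vehicle-treated dendrites nor drug-treated apical dendrites show appreciable damage. A dominant interaction is therefore unlikely.

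The other blind spot is optical. At NA 0.17, resolution is roughly 2 µm, so fine basal tips could fade from view and appear to retract. However, fluorescent processes remain detectable below the resolution limit, and bleaching is shared with vehicle. The drug would have to selectively dim a fifth of the basal arbor while leaving fine apical branches traceable, which is less plausible than shortening.

The result should be read as real, inhibitor-induced, preferentially basal retraction, about 18 percentage points beyond vehicle over six hours under these conditions. The colleague's concern is adequately addressed by the parallel plates. The finding supports a role for farnesylation in basal dendrite maintenance, although it does not identify the protein responsible.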